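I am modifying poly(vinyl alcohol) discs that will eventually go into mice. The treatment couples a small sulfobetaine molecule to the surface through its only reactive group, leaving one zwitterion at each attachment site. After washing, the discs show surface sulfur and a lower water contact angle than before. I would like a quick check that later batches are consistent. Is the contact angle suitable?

Most people would compare contact angles with a reference batch, and that is appropriate here. Better wetting becomes a warning when zwitterionic chains are polymerized from a gel without a length limit, because micrometre layers can roughen it and worsen fibrosis. Your reagent adds one small molecule per site, so there are no chains to overgrow. Measure several discs per batch, keeping hydration, blotting, drop volume, and reading time constant. Recheck sulfur if the angle drifts, and proceed to the usual implant comparison with untreated discs.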